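Changing serine 94 of the gene regulator YAP to alanine disrupts its binding to a partner, TEAD. It also loosens its association with another partner, SRF. In mammary cells, the mutant therefore makes TEAD seem essential for responses that actually grow when TEAD is depleted.

Swapping tyrosines for phenylalanines in a bacterial kinase's tail prevents their phosphorylation, but probably also breaks a contact between subunits. The supposedly unphosphorylated mutant can then behave like the phosphorylated protein. In both cases, a residue with two duties gets interpreted as having one.

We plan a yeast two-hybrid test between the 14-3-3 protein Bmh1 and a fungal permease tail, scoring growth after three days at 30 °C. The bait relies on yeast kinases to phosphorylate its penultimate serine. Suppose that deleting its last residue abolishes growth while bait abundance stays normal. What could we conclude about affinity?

Very little follows, because this residue may also have two duties, and growth reports their combined loss. It could help both the kinase and Bmh1 to recognise the tail. Blaming Bmh1 binding alone would exaggerate the rise in Kd.

In a mammalian channel, the equivalent deletion seems a knockout and reduces phosphorylation, yet costs only about 3- to 23-fold in phosphopeptide affinity. A related native tail works with weaker binding. Whether the permease behaves similarly needs testing.

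1. Measure the parent phosphopeptide's Kd, and take 3 to 25 times that as your first estimate for the deletion.
2. Titrate the synthetic deletion phosphopeptide, at 10 nM, with Bmh1 up to 100 µM.
3. Compare phosphorylation of both baits on phosphate-affinity gels, with phosphatase-treated and serine-to-alanine controls, before assigning a cause.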